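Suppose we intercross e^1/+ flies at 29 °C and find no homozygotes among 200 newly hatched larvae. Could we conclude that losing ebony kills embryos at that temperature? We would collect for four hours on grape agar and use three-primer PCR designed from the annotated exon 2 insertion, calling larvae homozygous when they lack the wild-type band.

Chance is no concern, as 200 larvae should include about 50 homozygotes. But you would be declaring a class absent using a signature inferred from an annotation. Where the real chromosome differs from the description, that class can be present and filed under another name. If your mutant copy produces the wild-type band, healthy homozygotes will be counted among their siblings, and you will report deaths that never occurred.

So you couldn't conclude that yet. Some e^1 stocks give a wild-type-sized product across this site, and no one has established why. The evidence from different labs is mixed, which makes your own dark homozygous adults the necessary test. If they give that band, the assay is unusable, even with a working junction primer.

You could then ask the question with e^11, a verified deletion of about 500 bp with no detectable Ebony protein. Map the deletion, flank it, and confirm that known heterozygotes give two bands. Establish a ratio near 1:2:1 at 25 °C before interpreting any shortage at 29 °C.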